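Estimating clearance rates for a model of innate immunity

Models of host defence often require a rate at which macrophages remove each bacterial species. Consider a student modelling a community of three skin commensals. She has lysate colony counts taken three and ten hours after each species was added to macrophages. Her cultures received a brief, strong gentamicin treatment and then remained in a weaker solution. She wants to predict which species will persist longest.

Most people would begin by fitting an exponential decline to the existing counts. That attributes every loss to the macrophage. However, macrophages take up aminoglycosides by pinocytosis, and prolonged exposure can act on the bacteria within them, even at a dose with little effect in medium alone. Fitted clearance is then too fast, especially for sensitive species. The model may even predict the disappearance of a population that would otherwise grow.

The essential remedy is to collect the counts over an antibiotic-free interval.

1. Follow the killing of each species in culture medium, and choose the lowest concentration that kills them all in one to two hours.
2. Infect for one hour at roughly one bacterium per macrophage. Wash three times and apply that concentration for two hours.
3. Remove the drug with three 1 ml washes of warm medium per well of a 24-well plate. Lyse and plate baseline wells.
4. Add 500 µl of warm complete medium to the other wells, leaving out all antibiotics, even penicillin and streptomycin.
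5. Plate supernatant immediately, at intervals, and just before the endpoint.
6. At about ten hours, check the monolayer, wash, lyse, and count colonies.

Calculate survival as S = final count / baseline count. If change is approximately exponential, the net clearance rate is k = −ln(S) / t, where t is seven hours here. A negative value indicates net growth.

Use this rate only when supernatant counts per well remain small relative to lysate counts. An extracellular survivor doubling every half hour can multiply roughly 16,000-fold in seven hours. Address regrowth by improving the kill and washes, changing the medium periodically, or shortening the interval. If continued antibiotic is indispensable, use the lowest effective dose and retain drug-free controls.

Neither a safe dose nor a correction factor has been established, and the bias is particularly uncertain for organisms confined to phagosomes. Estimate it by fitting rates with and without continued drug, and distrust a ranking that emerges only with drug and mirrors sensitivity.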